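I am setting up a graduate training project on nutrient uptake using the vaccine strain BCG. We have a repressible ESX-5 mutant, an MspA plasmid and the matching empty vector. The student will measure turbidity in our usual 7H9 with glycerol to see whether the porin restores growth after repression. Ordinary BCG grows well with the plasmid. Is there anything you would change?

Have the student make the broth from scratch, leaving out both zinc and copper. Each can inhibit a porin-carrying ESX-5 knockdown at 7H9 levels, so excluding just copper can still conceal rescue. The usual iron is tolerated. Healthy parental BCG cannot settle this, because the sensitivity spares wild type yet can affect the mutant before repression.

This is known from one M. tuberculosis strain and is only plausible for BCG. Test rescue without the two metals, then return each separately and watch whether the unrepressed porin strain trails its vector control.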